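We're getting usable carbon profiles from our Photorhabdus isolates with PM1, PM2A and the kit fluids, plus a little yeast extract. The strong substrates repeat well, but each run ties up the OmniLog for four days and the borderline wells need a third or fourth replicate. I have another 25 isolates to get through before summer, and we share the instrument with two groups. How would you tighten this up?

I'd shorten the runs, batch the isolates and stop chasing borderline wells.

1. Reanalyze your existing curves cut off at 48 and 72 hours. Use the earliest time that preserves your calls, checking the slowest isolates in particular.

2. Check the fluid, since IF-0a can inhibit Photorhabdus and may be slowing your isolates. On two, compare it with ammonium-free M9 salts plus 0.05% Casamino Acids for nitrogen, matching supplement, dye and density. If M9 gives clear calls by 48 hours, switch for all 25 and rerun any earlier isolates you need to compare.

3. Fill the instrument. A standard OmniLog holds 50 plates, so 25 isolates on both plates in duplicate is two full loads. Three or four smaller batches are easier to set up and leave room for a reference isolate. Put duplicates in different runs.

4. Fix the scoring rule now. Subtract A1, set cutoffs from your replicate scatter, and call wells positive, weak or negative. Repeat a weak one only if it affects a conclusion.

5. Standardize the inoculum, with the same culture age, measured turbidity and colony form. Check on NBTA, since primary and secondary variants can differ metabolically.

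6. Use one batch of yeast extract or Casamino Acids throughout. If A1 colors noticeably, try half the amount on two isolates before starting, as lower background may resolve weak wells.

If late substrates really need four days, incubate the plates in a humid box at the same temperature and read them daily at 590 nm on an ordinary reader. You lose detailed kinetics but free the OmniLog. Compare the two methods on a couple of finished isolates first, and ask the other groups about sharing runs at your temperature.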